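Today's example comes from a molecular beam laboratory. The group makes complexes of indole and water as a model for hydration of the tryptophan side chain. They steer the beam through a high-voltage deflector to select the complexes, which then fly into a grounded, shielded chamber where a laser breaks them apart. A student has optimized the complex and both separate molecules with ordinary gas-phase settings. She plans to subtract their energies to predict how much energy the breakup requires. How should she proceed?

Think about when an electric field would change her plan. If a complex separates inside a strong field, the fragments are stabilized by that field too. We then have to measure binding against monomers in the same field. Contact length can hide the strengthening, and the donor red shift serves only as support, since around 0.5 V/Å it can appear without any gain in binding.

Now, where do her complexes break apart? They do so inside the shielded chamber, after leaving the deflector. Neither the complex nor its fragments feel that field any longer. Her ordinary calculation is the right one, and she can go ahead.

First, she confirms that indole, water and the complex were optimized at the same level of theory, and that she has the lowest-energy conformer, in which indole donates the hydrogen bond.

Second, she computes harmonic frequencies for all three. The absence of imaginary frequencies confirms that each is a minimum, and the same jobs give her zero-point energies.

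Third, she refines the electronic energies, using CCSD(T) if she can afford it. With triple- and quadruple-zeta results, she extrapolates the correlation part as (64E₄ − 27E₃)/37 and adds a converged Hartree–Fock energy.

Fourth, she takes the difference, Dₑ = E_indole + E_water − E_complex, with every term at zero field. That gives the depth of the well.

Fifth, she allows for the vibration that remains even in the ground state. Writing ZPE for zero-point energy, she calculates D₀ = Dₑ − (ZPE_complex − ZPE_indole − ZPE_water).

Finally, she reports D₀ as the minimum energy needed to separate a cold complex into ground-state fragments, noting that the harmonic correction is approximate. The deflector voltage appears nowhere in the calculation.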